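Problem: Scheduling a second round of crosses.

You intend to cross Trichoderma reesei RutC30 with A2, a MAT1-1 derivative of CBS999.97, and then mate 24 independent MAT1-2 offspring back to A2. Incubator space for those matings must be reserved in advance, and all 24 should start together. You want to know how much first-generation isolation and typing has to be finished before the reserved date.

Base the schedule on one MAT1-2 strain for every four viable offspring. That is roughly what this cross delivers, even when every germinating ascospore is picked. A schedule built on equal segregation would call for 48 isolates and leave about half of your 24 matings without a partner.

1. Work out the average requirement. Dividing 24 by 0.25 gives 96 viable isolates. At that number you would still fall short almost half the time.

2. Add a sampling margin. For about 95% assurance, increase N until Np − 1.645√[Np(1 − p)] reaches the target. With p = 0.25 and a target of 24, you need about 130 isolates, provided the fraction repeats in your hands.

3. Plate enough spores to obtain 130 growing cultures, and pick all the germlings on each plate you use. Replace failed transfers. Thorough picking keeps the sample representative, but it will not restore an even ratio.

4. Type the cultures by PCR, with RutC30 as the MAT1-2 control and A2 as the MAT1-1 control. Alternatively, pair them with female-fertile testers of both types and allow time for fruiting.

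5. Count the confirmed MAT1-2 strains while there is still time to pick more. For each one missing, expect to need four further isolates, plus spares.

Do not trim these numbers because you have heard that good protein secretors tend toward MAT1-2. That type does become more frequent as secretion rises, but it starts from a low baseline and is still a minority in the top third of producers. Nor do you need to find out why it is scarce. The cause is unknown, and the calculation depends only on the frequency.

Reserve the incubator for a date by which 130 isolates can be grown and typed, with time left for one small additional round of picking.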